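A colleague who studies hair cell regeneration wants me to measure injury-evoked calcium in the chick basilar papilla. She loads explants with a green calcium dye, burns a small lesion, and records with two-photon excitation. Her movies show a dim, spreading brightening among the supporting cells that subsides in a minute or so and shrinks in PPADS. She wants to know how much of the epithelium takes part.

My first question is what an unloaded papilla would do. In mouse cochlea, damage can produce brightening without any indicator, presumably as supporting cells shrink and change how light passes through. It runs for about a minute and responds to PPADS, so her time course and drug result cannot decide the matter. The mouse evidence is narrow, and I do not know whether birds behave likewise. I can test that directly.

I will ask for several explants sham-loaded without dye, matched for age, position, imaging depth, power, gain and wound size. Loaded and unloaded explants will each get lesions at fresh sites before and during PPADS, with some pairs left untreated to check order.

For every region, I will remove background and measure the rise over the mean of the 30 seconds before injury. I will compare those absolute rises, since dividing by a nearly dark baseline would mislead me.

Her map should include only dye-filled cells whose responses clearly exceed the sham-loaded ones. An effect of PPADS on calcium likewise requires a larger drop in loaded tissue.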